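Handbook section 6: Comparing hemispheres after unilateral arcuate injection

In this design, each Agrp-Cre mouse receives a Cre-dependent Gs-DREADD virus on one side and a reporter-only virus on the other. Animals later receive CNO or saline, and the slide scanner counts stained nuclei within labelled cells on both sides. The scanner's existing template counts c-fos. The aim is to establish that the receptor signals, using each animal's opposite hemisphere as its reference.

1. Change the primary stain and template to phosphorylated CREB (pCREB). Although CREB regulates Fos, Gs activation in AgRP neurons can raise pCREB while leaving c-fos flat. Gq does the reverse. Pairing hemispheres cannot rescue a marker that does not respond.
2. Leave food available and work soon after lights-on, because fasting elevates pCREB on both sides.
3. Inject 1 mg/kg CNO intraperitoneally and perfuse two hours later, when a pCREB response is expected.
4. Immunostain the receptor's tag, since native fluorescence can miss weak expression or spread across the midline.
5. Calculate the percentage of labelled cells with pCREB on each side, then subtract control from receptor side. Saline animals reveal any difference unrelated to CNO.
6. Enter the mean and standard deviation of pilot pCREB differences into a paired power calculation. A borrowed Gq c-fos effect describes a different response.
7. Record c-fos as secondary, and never exclude a mouse for lacking it. The pattern rests on sparse evidence, so staining both markers checks it for our construct.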